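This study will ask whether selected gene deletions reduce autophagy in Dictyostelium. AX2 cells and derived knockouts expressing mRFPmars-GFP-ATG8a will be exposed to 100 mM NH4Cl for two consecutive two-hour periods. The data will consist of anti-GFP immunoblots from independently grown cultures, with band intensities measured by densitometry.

The primary outcome will be the linked RFP-GFP fragment at approximately 54 kDa, which is diminished in cells lacking ATG12 or ATG16. Free GFP, the conventional outcome, is undetectable under these conditions and cannot distinguish strains. Every blot will include wild-type and known autophagy-deficient controls given identical treatment. An autolysosomal origin for the fragment is likely, but cleavage in other compartments or during extraction remains possible. Deletions that consistently lower the fragment at comparable reporter expression will be classed as candidate autophagy defects.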